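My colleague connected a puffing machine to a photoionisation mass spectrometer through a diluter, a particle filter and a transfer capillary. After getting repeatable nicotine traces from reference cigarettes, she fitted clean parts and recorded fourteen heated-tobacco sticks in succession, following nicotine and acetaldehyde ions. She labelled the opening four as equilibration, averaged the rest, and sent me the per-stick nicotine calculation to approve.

I would return this for recalculation, because the excluded sticks are probably her best. Heated-tobacco condensate in a filter or capillary can take up more nicotine as it accumulates, making later signals smaller and slower. That happens upstream of the detector, so a mass spectrometer offers no protection. Repeatable cigarettes do not rule it out either.

She should plot each stick's integrated nicotine and its peak delay relative to acetaldehyde against run order. She should then retain sticks from the first onward, stopping before the delay lengthens or the area drops. That may leave three or four, but the onset needs establishing on her instrument, since evidence across rigs is thin. If timing and recovery hold throughout, all fourteen can stay.

Further replicates should come from short runs, each with a clean capillary and new filter, and she should report the mean and spread of the run averages. Before approving, I would want to see that cleaning restores the signal, whether air puffs release nicotine, and how the yield compares with direct pad collection.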